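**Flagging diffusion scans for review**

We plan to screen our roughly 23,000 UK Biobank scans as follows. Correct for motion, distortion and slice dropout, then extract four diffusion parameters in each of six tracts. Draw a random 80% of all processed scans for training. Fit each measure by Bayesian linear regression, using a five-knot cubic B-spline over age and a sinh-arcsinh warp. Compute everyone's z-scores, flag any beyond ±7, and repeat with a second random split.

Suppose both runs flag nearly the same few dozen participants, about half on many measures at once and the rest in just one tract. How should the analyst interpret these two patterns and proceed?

Let's follow a water molecule through the scan. It wanders some micrometres during each diffusion encoding, hindered by axons and myelin, while the head around it must stay still for minutes. If the participant nods, signal vanishes and can masquerade as diffusion. Correction repairs most of this, but a severe failure affects many tracts together. A small lesion changes the molecule's surroundings in just one place, although a misplaced tract mask sampling free water in a ventricle can look similar.

Could faulty scans in our training set stretch the normal range enough to hide themselves? We have a few dozen among 23,000, roughly 0.2%, and fewer for any single measure. If 0.1% sat ten standard deviations out, they would add about 10% to the variance, or 5% to the spread. The warp may also absorb some of the tail, so borderline cases could slip under seven, but a stiff spline fitted to about 18,400 people will barely move. Serious masking would need much commoner or wilder faults, and it would tend to shorten our list, leaving those already flagged still extreme. One refit without them will show whether any more emerge.

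We should also remember that both runs score the same images and share about 80% of their training data. Their agreement shows that the flags are stable, but it cannot tell us their cause.

So we read the many-measure group as probable whole-scan acquisition or processing failures, with some real widespread abnormalities such as greatly enlarged ventricles. The single-tract group points to something local, either misregistration, a regional artefact or a focal lesion. We then inspect every flagged case using the raw volumes, motion and dropout reports, tract overlays and structural images. We reprocess what is fixable, exclude irreparable data, and keep genuine anatomy labelled as such, referring possible incidental findings through the appropriate procedure.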